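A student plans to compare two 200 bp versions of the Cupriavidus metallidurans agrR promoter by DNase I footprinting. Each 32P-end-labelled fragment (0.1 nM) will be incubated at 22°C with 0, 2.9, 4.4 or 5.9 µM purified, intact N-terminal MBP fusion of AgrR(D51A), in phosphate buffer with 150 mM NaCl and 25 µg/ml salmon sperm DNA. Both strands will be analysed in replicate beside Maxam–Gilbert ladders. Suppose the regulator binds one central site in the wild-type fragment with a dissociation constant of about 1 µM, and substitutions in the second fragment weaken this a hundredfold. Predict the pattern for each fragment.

Protection follows fractional occupancy. Protein exceeds the 0.1 nM probe by at least 29,000-fold, so the probe cannot deplete it, and occupancy is approximately P/(P + Kd). With a Kd of 1 µM, the three concentrations give 74%, 81% and 86%. With a Kd of 100 µM, they give about 3%, 4% and 6%.

The carrier DNA could lower the free protein concentration, since 25 µg/ml is roughly 38 µM base pairs. Even if every position bound as well as the mutated site, it would remove only about a quarter of the protein, lowering wild-type occupancy at the first dose to around 70%. Erasing the footprint would require much tighter nonspecific binding, for which there is no indication at 150 mM NaCl.

The MBP tag also deserves consideration. At roughly 42 kDa and several nanometres across, it could obstruct DNase I beside the bound regulator. However, MBP is mildly acidic, has no appreciable DNA affinity, and is attached at the receiver end, away from the C-terminal DNA-binding domain. It might extend a boundary by a few bases, but it would have to bind DNA independently at micromolar concentrations to protect both fragments. Any effect of the tag or D51A on affinity is already included in the stated Kd.

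The wild-type fragment should therefore show one central footprint, roughly 20–30 bp long, on both strands, with boundaries staggered by a few bases and possibly hypersensitive bands at the edges. Bands within it should fall to about a quarter of their protein-free intensity at 2.9 µM and a seventh at 5.9 µM, so protection will deepen only slightly across the series. Flanking cleavage should remain largely unchanged. The substituted fragment should look essentially like its own protein-free lane at every concentration, because a few percent protection is too little to see.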